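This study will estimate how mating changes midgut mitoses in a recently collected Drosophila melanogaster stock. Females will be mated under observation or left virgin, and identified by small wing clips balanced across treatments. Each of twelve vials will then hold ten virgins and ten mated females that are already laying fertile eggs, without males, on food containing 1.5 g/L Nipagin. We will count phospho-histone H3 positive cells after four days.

**Planned analysis.** Virgins housed alone can develop slimy food, probably for lack of larvae, which raises their gut renewal and masks the mating response. Here both groups share one surface worked by larvae, so that difference between vials cannot arise. We will retain the standard recipe.

For each vial, we will calculate the log of the mated mean divided by the virgin mean. We will average these values, calculate a 95% t interval, and back-transform. We will claim no appreciable effect only if that interval excludes our prespecified meaningful change.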